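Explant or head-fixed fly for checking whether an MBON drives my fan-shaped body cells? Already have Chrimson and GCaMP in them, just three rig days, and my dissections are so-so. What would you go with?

I'd go head-fixed. With three days and so-so dissections, opening a cuticle window is safer than removing an intact brain. An explant is the fallback if movement or spontaneous activity swamps the response.

Feed 0.2 to 0.4 mM all-trans-retinal for two to three days in the dark, starting now. Open the back of the head, cut muscle 16 and perfuse oxygenated saline. Try one-second red light trains at roughly 0.1 to 1 mW/mm², with five to ten repeats 30 seconds apart. Keep imaging power low, since it can activate Chrimson.

Use day one for settings, then collect about six flies plus no-retinal controls. Check your MBON's transmitter beforehand: GABA or glutamate may produce a dip, which is easier to see against a live fly's ongoing activity.

If a cholinergic MBON gives nothing, inhibition may be masking the response. Reimage the target dendrites after 15 minutes in 150 to 300 µM picrotoxin plus 50 µM CGP54626. Spontaneous activity rises, so treat controls identically and count only stimulus-locked responses.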